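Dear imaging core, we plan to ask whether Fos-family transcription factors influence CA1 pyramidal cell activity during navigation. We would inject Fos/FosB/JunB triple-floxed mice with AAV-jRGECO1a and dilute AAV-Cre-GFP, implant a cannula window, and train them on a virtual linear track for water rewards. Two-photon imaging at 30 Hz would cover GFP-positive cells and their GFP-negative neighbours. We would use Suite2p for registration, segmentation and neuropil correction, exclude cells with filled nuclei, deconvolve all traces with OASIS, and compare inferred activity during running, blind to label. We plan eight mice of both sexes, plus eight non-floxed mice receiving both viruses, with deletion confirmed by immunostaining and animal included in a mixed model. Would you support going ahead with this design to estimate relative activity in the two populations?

Your comparison depends on whether GFP-positive cells could differ from their neighbours for reasons other than the deletion. Cre toxicity, competition between the viruses for indicator expression, and green fluorescence leaking into the red channel could each produce such a difference. However, all should also occur in the non-floxed mice receiving both viruses, so the interaction between label and genotype in your mixed model addresses them.

Contamination between cells is another candidate, because CA1 somata are tightly packed. Neuropil correction reduces it, and what remains should mostly shrink a difference. The same is true of weakly labelled, recombined cells counted as negative, and your immunostaining will show how well GFP tracks deletion. Running speed, reward and engagement are shared by neighbouring cells recorded simultaneously, so they are unlikely to create a difference between the populations.

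The measurement itself deserves the most thought. OASIS does not return absolute spike counts, and jRGECO1a reports bursts more reliably than isolated spikes. If deletion changed the calcium signal per spike, the non-floxed mice would not reveal that. However, you are not directly removing a calcium buffer or channel, and nothing stated points to a large change of this kind. Excluding filled nuclei also removes the cells most likely to have distorted indicator kinetics. Suite2p can miss nearly silent cells, which could understate a strong suppression, but this is an ordinary limit on comparing inferred activity among detected cells.

Finally, compensation within the family is reduced by deleting three members, while dilute Cre leaves the surrounding circuit largely intact. That makes the neighbours a reasonable reference for effects arising within the targeted cells.

I would support going ahead as planned. I am fairly confident that the design can estimate relative activity in the two populations, because the most plausible artefacts are either shared within each imaging field or measured in your non-floxed group.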